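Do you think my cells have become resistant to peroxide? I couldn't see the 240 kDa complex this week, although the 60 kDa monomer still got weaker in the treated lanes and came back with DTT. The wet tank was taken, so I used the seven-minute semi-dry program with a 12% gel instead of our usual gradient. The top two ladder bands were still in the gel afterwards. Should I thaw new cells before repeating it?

No, I wouldn't thaw new cells. The complex most likely stayed in the gel, as your top ladder bands did. A 240 kDa species barely enters a 12% gel and transfers poorly in seven minutes. The monomer weakening with peroxide and returning with DTT shows that your cells are still responding.

1. Rerun the leftover nonreduced lysate on your usual gradient, or on a 6 to 7.5% gel, with a DTT-treated lane well apart from the others.
2. Use the wet tank, ideally overnight at about 30 V in the cold, with 10% methanol. Adding 0.02 to 0.05% SDS helps large proteins leave the gel.
3. If the tank is still taken, use the gradient gel with the semi-dry unit's high molecular weight program, or extend the transfer within its recommended limits.
4. Before probing, check that the top ladder bands reached the membrane, and stain it with Ponceau. Coomassie staining the gel will show what was left behind, and you can do that now if you kept this week's gel.

If the large markers transfer but the complex is still missing, run an older positive lysate alongside and keep the wells and stacking gel on during transfer, in case the material is stuck at the top.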